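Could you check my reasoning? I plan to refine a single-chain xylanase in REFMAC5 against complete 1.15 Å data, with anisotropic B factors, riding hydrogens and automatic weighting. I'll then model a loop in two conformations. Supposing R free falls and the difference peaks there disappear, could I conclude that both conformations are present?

Your plan includes atoms that cost no parameters, and such additions can still worsen a fit. In REFMAC5, riding hydrogens usually add about half a percentage point to R free, for an unknown reason, so they are best omitted under the conditions where that occurs.

Those conditions are resolutions worse than 3 Å, however, and your data reach 1.15 Å. At that resolution, hydrogen scattering contributes measurably, and including it is standard practice that normally improves agreement.

Keep the hydrogens and the automatic weighting, and refine the two conformers with occupancies summing to one. If R free drops, the map clears and both have sensible geometry and B factors, you can report two conformations.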